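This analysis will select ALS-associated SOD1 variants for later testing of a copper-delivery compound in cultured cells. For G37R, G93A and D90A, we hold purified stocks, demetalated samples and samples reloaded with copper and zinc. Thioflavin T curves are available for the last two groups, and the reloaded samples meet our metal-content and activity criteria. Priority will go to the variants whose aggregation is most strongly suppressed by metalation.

All three variants retain free cysteines and received copper outside the cell. Our acceptance criteria cannot detect cysteine oxidation, so ranking the existing curves could reward a modification that cellular metal loading would not reproduce.

Before ranking, we will label every preparation at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS (pH 7, 37 °C, three hours). SDS-PAGE shifts will be scored against each variant's original stock. Losses will prompt intact mass analysis for +32 or +48 Da.

Original and reloaded samples will then be shaken with a Teflon bead at 37 °C in 0.1 M TCEP, pH 7, well beyond the typical 10 to 35 hour lag. Reloaded samples will also be stripped and retested.

A reloaded sample will enter the ranking only if its thiols are preserved and its inhibition reverses. Otherwise, we will compare original stock with demetalated protein and report measured occupancy, since copper sites are often underfilled. We will not claim that oxidation caused any block, because that link is correlational and copper content may also differ.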